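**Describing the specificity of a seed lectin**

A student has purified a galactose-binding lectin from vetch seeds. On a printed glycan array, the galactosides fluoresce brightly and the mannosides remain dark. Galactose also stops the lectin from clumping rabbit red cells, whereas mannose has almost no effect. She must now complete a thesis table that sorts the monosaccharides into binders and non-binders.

Mannose cannot yet go in either column. Array sugars are usually attached through the anomeric carbon, which excludes them from pockets that bury that position. Inhibition tests only the sites gripping the red cells. A separate pocket for free mannose escapes both assays and could bind it as tightly as the lectin binds galactose. She should measure both free sugars by isothermal titration calorimetry, subtract sugar-into-buffer heats and compare the fitted dissociation constants. Until then, the entry should read "immobilised mannosides not bound; poor inhibitor; affinity for free sugar undetermined".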